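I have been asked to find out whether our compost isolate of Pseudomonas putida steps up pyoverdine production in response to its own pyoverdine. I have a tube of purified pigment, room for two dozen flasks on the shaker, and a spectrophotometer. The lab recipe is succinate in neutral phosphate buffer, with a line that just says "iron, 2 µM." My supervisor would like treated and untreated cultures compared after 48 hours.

Each final reading will combine the pigment I supplied, synthesis driven by iron shortage, and any synthesis the supplement induced. If I use ferric chloride, shortage will dominate my control. Pyoverdine relieves that shortage, so I could mistake induction for inhibition.

I will therefore make the iron 2 µM ferrous sulfate, freshly dissolved and filtered. Although Fe(II) oxidizes in air, this can repress synthesis for the full two days, and I need no chelator. Pyoverdine goes into the acid-washed flasks first, at 0, 1, 3 or 10 µM, ready to bind iron before it precipitates. Iron follows, then a light inoculum. Triplicates with each salt will fill my shaker space.

I will calculate new pigment in µM as supernatant A400/0.019 minus the dose, using a 1 cm cuvette. Since this behavior is established for only one strain, my ferrous control must prove that it grows with barely any pigment. Otherwise I will titrate the iron. I will also check that 1 µM iron alone represses, because my lowest dose leaves that much unbound.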